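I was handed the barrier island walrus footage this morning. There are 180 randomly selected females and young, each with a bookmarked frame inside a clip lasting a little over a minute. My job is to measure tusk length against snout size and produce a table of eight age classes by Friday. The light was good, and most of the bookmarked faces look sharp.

Ordinarily I would measure each bookmark and move on, but a convincing profile can hide enough tilt to shorten the tusk and lower the age. I'll compare frames throughout every clip, including those with handsome bookmarks, and measure where the tusk is most nearly perpendicular to the viewing direction. Perhaps a third of the fine assignments could move. That expectation is weakly supported, so I'll score a subset both ways. Where only one view is usable, I'll report 0–2, 3–5 or 6+ years and flag probable underaging.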